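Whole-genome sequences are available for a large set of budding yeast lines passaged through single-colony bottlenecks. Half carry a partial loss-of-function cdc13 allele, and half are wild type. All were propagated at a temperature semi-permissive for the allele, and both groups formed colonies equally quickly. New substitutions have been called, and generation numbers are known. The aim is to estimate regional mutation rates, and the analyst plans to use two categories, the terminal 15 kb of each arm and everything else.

Accumulated mutations are a sum over surviving divisions, and rare divisions can dominate that sum without noticeably slowing growth. When capping fails in an occasional cell, resection can leave over 70 kb single-stranded and highly mutable.

Let u be the normal rate per base per division. At distance d from the telomere, let p(d) be the fraction of surviving divisions that expose the base, and let h be its relative mutability when exposed. Adding the two kinds of division gives u[1 − p(d)] + uhp(d). Dividing by u gives the fold increase, 1 + p(d)(h − 1). Hypothetically, exposure in one division in two hundred, with 600-fold mutability, would quadruple the rate.

Fewer tracts reach each successive distance, so the increase declines inward. Expect roughly sevenfold near 30 kb, fourfold near 50 kb, twofold near 70 kb and no excess by 90 kb. A 15 kb boundary would dilute this whole gradient into the interior. Proceed as follows instead.

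1. Bin substitutions by distance to the nearest telomere, using 20 kb windows out to 100 kb and one interior bin beyond that.
2. Mask ambiguously mapped repeats identically in both genotypes.
3. Divide each bin's count by its callable bases and by the generations summed over lines.
4. Calculate mutant-to-wild-type ratios with 95% intervals, resampling whole lines because one tract can produce several mutations. Merge sparse bins, and treat very low counts as inconclusive.
5. Check for Ddc1 foci at the passage temperature, and test whether deleting REV3 removes the excess.
6. Where counts cannot settle the boundary, run fluctuation assays with the sole CAN1 copy at those distances and beyond 90 kb.

The expected gradient rests on one allele and one arm, so let your own data set its extent. Because only survivors were sequenced, the result describes how far resection can reach in them and does not give a typical tract length.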